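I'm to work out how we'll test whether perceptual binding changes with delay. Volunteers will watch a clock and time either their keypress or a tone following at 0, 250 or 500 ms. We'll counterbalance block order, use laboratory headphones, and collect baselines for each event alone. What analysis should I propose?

Fatigue comes to mind first, but counterbalancing spreads it across delays.

I'm less comfortable reducing each condition to one value. If it contains different behaviours, their blend may describe none of them. I remember that bees can divide their time evenly between two colours while mostly entering one first, probably because they linger in the other.

My blend could be many accurate reports and a few of the wrong event. Each mean would then move inward by roughly the error rate times the delay. A steady 4% gives about 10 ms at the middle delay and 20 ms at the longest. I might announce that binding grows with delay when nobody's perception had altered.

Corrected means can't settle this, so I'll propose fitting everyone's individual reports, untrimmed. With sensory distributions fixed from baseline, I'll compare a null model, a false-report mixture and causal-inference models by AIC. I'll check recovery at our delays and trial counts, and commit beforehand to showing results both including and excluding people whom the mixture fits best.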